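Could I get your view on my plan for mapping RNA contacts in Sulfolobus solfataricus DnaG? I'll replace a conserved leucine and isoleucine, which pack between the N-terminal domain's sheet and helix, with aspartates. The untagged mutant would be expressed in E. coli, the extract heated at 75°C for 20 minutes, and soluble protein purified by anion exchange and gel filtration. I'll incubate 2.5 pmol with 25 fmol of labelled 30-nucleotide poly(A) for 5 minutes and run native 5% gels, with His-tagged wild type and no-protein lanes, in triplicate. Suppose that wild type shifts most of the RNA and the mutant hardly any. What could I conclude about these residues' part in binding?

Let me start with where those side chains sit. If they pack between the sheet and helix, they belong to the domain's hydrophobic core and probably have little access to RNA. Replacing both with aspartate puts two charges into that core, which is very likely to loosen or unfold the domain. That would abolish binding even if neither residue ever touched RNA.

Would surviving 75°C and running normally on gel filtration reassure me? Only partly. The rest of DnaG could remain folded and soluble while carrying a disordered N-terminal domain. And with a hundredfold excess of protein over RNA, a small concentration error is an unlikely explanation, so I'd believe the binding defect, but the gel can't reveal its cause. I'd also match the tags, since only your wild type carries one.

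To check folding, I'd compare circular dichroism spectra and melting curves of the isolated wild-type and mutant domains, where the rest of the protein can't hide a change. To map contacts, I'd substitute exposed basic or aromatic residues with alanine, confirm that those mutants fold, and measure binding by titration. Crosslinking to RNA would give more direct evidence.

As planned, you could conclude that the double mutant binds poly(A) poorly, most likely because its N-terminal domain is structurally damaged. You couldn't conclude that the leucine or isoleucine contacts RNA.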